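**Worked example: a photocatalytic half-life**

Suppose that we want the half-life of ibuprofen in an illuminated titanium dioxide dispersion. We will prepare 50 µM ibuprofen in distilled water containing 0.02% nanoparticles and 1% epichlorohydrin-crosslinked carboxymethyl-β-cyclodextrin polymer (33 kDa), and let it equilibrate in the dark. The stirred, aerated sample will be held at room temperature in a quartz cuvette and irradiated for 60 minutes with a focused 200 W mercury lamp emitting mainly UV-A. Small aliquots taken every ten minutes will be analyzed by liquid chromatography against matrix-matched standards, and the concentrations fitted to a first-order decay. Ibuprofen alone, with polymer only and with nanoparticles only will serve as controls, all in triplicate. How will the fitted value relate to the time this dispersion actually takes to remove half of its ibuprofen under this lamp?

Illuminated titanium dioxide generates oxidants at a roughly steady rate when light and oxygen are constant. At 50 µM, ibuprofen should be removed approximately in proportion to its concentration, so a plot of ln(C/C₀) against time has slope −k. Dark equilibration keeps initial adsorption out of that slope.

The polymer is also organic, so could its breakdown change the rate during the run? It is present at 10 g/L, against about 10 mg/L of ibuprofen, a thousandfold excess by mass. It will intercept some oxidants and suffer some damage, but altering the kinetics appreciably would require transforming much of that large pool. This is unlikely in an hour, particularly as the polymer absorbs little UV-A itself. Its competition for oxidants and its binding of ibuprofen therefore stay nearly constant. Both are properties of the dispersion we want to measure, and both are already included in k.

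The fitted half-life, ln 2/k, will therefore match, within experimental error, the time this dispersion takes to remove half of its ibuprofen under this lamp.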